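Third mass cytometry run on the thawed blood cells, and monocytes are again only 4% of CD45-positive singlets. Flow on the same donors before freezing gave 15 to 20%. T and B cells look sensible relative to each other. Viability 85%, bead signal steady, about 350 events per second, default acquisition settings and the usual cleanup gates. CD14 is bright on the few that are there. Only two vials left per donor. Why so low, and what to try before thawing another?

My first suspect is the cleanup gating, which you can check without thawing anything. Monocytes often have higher iridium signal and longer events than lymphocytes, so tight DNA, event length and Gaussian gates can discard them as doublets.

In the ungated files, find CD14-positive, CD3-negative, CD19-negative events and follow them through each gate, including bead removal, viability and any debarcoding. If they start near 15% and drop at one step, redraw that gate and reanalyse all three runs. If event lengths pile up at the acquisition maximum, ask the operator to raise it, since rejected events aren't saved. Check CD33 and HLA-DR too, in case some are CD14-dim.

If they're missing from the raw data, the likeliest cause is sticking or clumping during preparation, followed by selective death on thawing, which 85% overall viability can hide. Thaw into warm medium with Benzonase or DNase, use polypropylene, skip any 37°C rest, and add 2 mM EDTA to washes after the nuclease step. Fix in fresh 1.6% formaldehyde and minimise time in water, where poorly fixed cells break up.

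Rehearse on spare donor cells, taking flow aliquots just after thawing, after staining and before acquisition to locate the loss. If monocytes are already low straight after thawing your study vials, use the pre-freeze flow for their frequencies.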